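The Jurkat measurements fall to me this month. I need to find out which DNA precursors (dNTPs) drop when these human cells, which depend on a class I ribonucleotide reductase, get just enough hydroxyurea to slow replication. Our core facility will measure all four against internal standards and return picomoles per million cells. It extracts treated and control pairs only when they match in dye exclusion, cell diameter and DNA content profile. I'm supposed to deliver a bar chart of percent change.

My first question is whether a million treated cells will be comparable to a million controls.

They aren't always. In the archaeon *Sulfolobus solfataricus*, hydroxyurea brings down viability and raw nucleotide amounts, even as dATP, dGTP and dTTP roughly double or triple against the RNA precursors (NTPs). Emptied dead cells staying in the count are a suspected contributor. Dividing by NTPs has its own weakness, since drugs such as SN38 can double or triple the major ones in human cancer lines. Labs get differing results, so with unevenly damaged cultures or with ratios, I would have to check NTPs per intact cell for myself.

Here, though, every extracted pair will already match in dye exclusion, so the cells will be equally intact. They will also be alike in size and cell cycle distribution. And since the amounts come per cell, NTPs never enter my calculation. Whether they rise or fall, they can't distort it. The ordinary comparison is sound.

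1. I'll split each replicate culture, giving one half hydroxyurea and the other half vehicle.
2. I'll submit both halves together for the facility's normal counting and extraction.
3. I'll take the picomoles per million cells as supplied, without adjusting for death.
4. For each dNTP in each pair, I'll calculate 100 × (treated − control)/control.
5. I'll plot the four means with the individual replicates showing, so that a large change in one precursor isn't hidden in a total.

Depletion is the right expectation, because hydroxyurea inhibits the class I enzyme these cells rely on for their supply. The four pools needn't all fall together, and the chart will show which do. I'll book the run and report any marked drop as a real loss of that precursor.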